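Overlap scores in two-colour microscopy are meant to show whether a protein has moved to an organelle. After certain drugs, however, Ral proteins collect beside mitochondria without covering the same pixels. The protein has arrived, yet the score may hardly change.

Growth measurements can similarly miss protection of chytrid fungal spores. Added zinc can keep them alive in a metal-binding inhibitor while leaving them unable to grow, so they resemble dead spores until given plain medium. Both methods demand something beyond the event under study.

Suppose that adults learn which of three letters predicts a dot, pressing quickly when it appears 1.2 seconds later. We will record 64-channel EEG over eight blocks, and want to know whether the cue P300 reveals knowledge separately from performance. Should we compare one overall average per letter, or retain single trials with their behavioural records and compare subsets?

Here too, a further step may separate the state from its signal, hiding cases that omit it. Knowing the letter corresponds to arrival or survival, and getting ready to press corresponds to overlap or growth. The enhanced P300 probably accompanies that preparation, so overall averages could make an informed but cautious person seem ignorant. Findings differ among laboratories, which makes this something to test.

Retain the single trials and run two comparisons. Within participants, pair high- and low-probability trials whose response times agree within 5, 10 and then 15 ms. Next, compare the fastest and slowest thirds of high-probability trials. An effect surviving every tolerance supports cue sensitivity beyond speed. If it disappears with matching and returns between fast and slow trials, read it as cue use. Unlike washing the spores, this analysis doesn't recover what was hidden, so measure knowledge with a forced-choice test.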